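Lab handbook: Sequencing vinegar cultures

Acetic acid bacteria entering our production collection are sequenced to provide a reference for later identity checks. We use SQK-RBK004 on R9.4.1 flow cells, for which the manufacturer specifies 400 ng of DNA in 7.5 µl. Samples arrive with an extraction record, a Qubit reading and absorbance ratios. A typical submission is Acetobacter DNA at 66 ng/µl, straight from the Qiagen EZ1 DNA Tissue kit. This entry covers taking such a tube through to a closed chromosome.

A quick calculation gives 6.1 µl for this sample and overlooks the buffer that comes with it. Above 2 µl, EZ1 eluate reportedly inhibits library preparation, possibly because of sodium azide. Even excellent DNA could then sequence poorly, so missing the mass target is the safer choice.

1. Look up the elution liquid, because it sets the allowable volume. Allow at most 2 µl for EZ1 buffer and 7.5 µl for water.

2. Divide 400 by the concentration in ng/µl, and pipette that volume or the allowance, whichever is smaller. Bring it to 7.5 µl with nuclease-free water. Our example takes 2 µl of extract and 5.5 µl of water.

3. Multiply the extract volume by its concentration. Continue at roughly 125 ng or above, since that can close a chromosome, and less may also work. Our example gives 132 ng. Do not clean a sample merely for low A260/230, which EZ1 buffer itself causes. Routine cleanup costs DNA without a known sequencing benefit.

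4. Exchange the buffer only if the mass is far lower or the full input is required. Use 1× AMPure beads, flick to mix so that the DNA stays long, and elute in about 20 µl of water. Measure again, because recovery varies, and recalculate with the water allowance.

5. Review every barcode, aiming for 50× or more. Closure is doubtful below about 30× coverage, 2 kb mean length or 3.2 kb read N50. When good DNA gives few reads, investigate carryover first, as extra extract could worsen it.

6. Try a second assembler if Flye leaves the chromosome open, because assemblers handle repeats differently.

The evidence for the 2 µl allowance is weak, and these figures may not transfer to other buffers, newer chemistries or ligation kits. If in doubt, run a range of eluate volumes and a bead-cleaned control, each with its own barcode.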